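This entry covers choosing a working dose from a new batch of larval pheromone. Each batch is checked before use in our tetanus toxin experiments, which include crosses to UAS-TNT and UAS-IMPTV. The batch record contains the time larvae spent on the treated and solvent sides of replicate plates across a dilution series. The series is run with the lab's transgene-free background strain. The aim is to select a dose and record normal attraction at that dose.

Most people would plot mean preference against dose and choose straight from the curve, and that is correct here. A curve can understate normal attraction when it comes from larvae expressing inactive toxin, which can itself dampen the response. These larvae carry no transgenes, so that cause is absent.

1. Score each plate as (treated-side time − solvent-side time)/total time. This puts all recordings on one scale.
2. Plot the mean and confidence interval at each dose, counting plates as replicates, because larvae on one plate are not independent.
3. Choose a low dose that gives clear attraction. The response can peak at low doses, and very high doses can make even neutral compounds attractive.
4. Enter that mean, unadjusted, as normal attraction for this strain and batch. No further genotype is needed, because the animals express neither toxin.
5. Use the chosen dose for every group in the later silencing experiment, including its own non-expressing baseline, so that differences among genotypes are not confused with differences in dose.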